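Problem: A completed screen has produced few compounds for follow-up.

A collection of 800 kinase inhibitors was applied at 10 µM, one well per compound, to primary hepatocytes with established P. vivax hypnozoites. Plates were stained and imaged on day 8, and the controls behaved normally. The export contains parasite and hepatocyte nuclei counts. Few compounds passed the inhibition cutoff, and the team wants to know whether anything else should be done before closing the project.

Each count includes both living hypnozoites and damaged ones that have not yet been cleared. Clearance appears to need healthy hepatocytes, and it often fails at toxic doses. Counts can therefore drop to a trough and rise again with concentration. A single 10 µM well may lie beyond the trough, making a selective inhibitor look inert.

1. Check the baseline. Aim for 40–50 hypnozoites per vehicle well, with 200 nM nigericin as the positive control. Compute inhibition as 100 × (vehicle − test)/(vehicle − positive control).
2. Keep nontoxic compounds exceeding about 75% inhibition.
3. Sort the entire export by nuclei count, including the rejected compounds. Reopen every compound with roughly 20% or greater loss. Do not require any parasite reduction, because that would exclude exactly the compounds you are trying to recover.
4. Retest them, starting at 1 and 0.1 µM if capacity is limited. Expect most to be nonselective.
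5. Run candidates in duplicate over about twelve threefold dilutions from 50 µM. Measure host nuclei again, since one well can miss toxicity and HepG2 results are a poor substitute.
6. Record the concentration causing 20% nuclei loss (CC20), or a bound. Fit a sigmoid without the points that show both toxicity and rebound, leaving them visible on the graph.
7. Accept compounds that inhibit reproducibly without nuclei loss. Reductions accompanied by just 15–20% host loss can be nonspecific, and a threefold ratio of toxicity to parasite EC50 does not settle the matter.

If counts rebound in undamaged cultures, inspect for precipitate, dispensing faults and segmentation errors. If slow clearance is suspected, as occurs with tafenoquine, read at days 12–20.

The rebound is documented on only one platform, with an unproven mechanism and an unknown recovery rate on retesting. Confirm it in your own dilution series, and do not assume it applies to direct viability readouts.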